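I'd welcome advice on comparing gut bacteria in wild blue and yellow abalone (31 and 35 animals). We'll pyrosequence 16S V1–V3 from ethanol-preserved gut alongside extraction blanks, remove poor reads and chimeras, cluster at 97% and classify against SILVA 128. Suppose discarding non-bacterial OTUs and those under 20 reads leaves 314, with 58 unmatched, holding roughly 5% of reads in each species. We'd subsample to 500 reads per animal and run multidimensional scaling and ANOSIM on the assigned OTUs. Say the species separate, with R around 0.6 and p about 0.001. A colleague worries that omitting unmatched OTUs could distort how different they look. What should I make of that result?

My first question is whether the omission really cancels between species. Both lose about 5% of reads, but those could be entirely different bacteria in each host, so equal losses alone don't reassure me.

I can size the effect, though. With an abundance-based distance such as Bray–Curtis, restoring 5% of reads would shift a typical dissimilarity by at most roughly 0.05, whether those OTUs were completely shared or completely distinct. That is about 25 reads in 500. To erase an R of 0.6, they would have to extensively reorder the within-species and between-species distances, which seems very unlikely. If they are host-specific, including them would tend to sharpen the separation. They make up 18% of the OTUs, so they could matter more for richness or presence–absence measures, although many would go undetected in any one animal at this depth.

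I also wonder what differs besides species. Both pass through the same preservation, primers and database, with blanks to reveal contamination, so I see no evident technical source for so strong a split. Wild animals can differ in diet, depth and site, however, which bears on why their bacteria differ.

I would take the result as good evidence that the sampled blue and yellow abalone have clearly different communities of common gut bacteria, without attributing that to host biology alone. Since ordination needs no taxonomic names, you can answer your colleague by rerunning it with all 314 OTUs. I would expect much the same separation and R.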